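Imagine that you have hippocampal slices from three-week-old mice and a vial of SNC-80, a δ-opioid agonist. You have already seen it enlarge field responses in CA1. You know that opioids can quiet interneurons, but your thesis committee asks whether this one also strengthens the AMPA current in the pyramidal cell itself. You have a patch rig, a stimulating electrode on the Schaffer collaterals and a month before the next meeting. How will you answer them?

Most of you would thaw a standard internal, break in, wait for the response to settle and add the drug. You might well see nothing. While you waited, polyamines were diffusing into your pipette, freeing calcium-permeable AMPA receptors from block. Yes, that can matter at −70 mV, enough to more than double the EPSC. Both δ agonists and tianeptine appear to act by relieving that block, and you have already removed it.

So put 100 µM spermine in the pipette. Your full recipe, in millimolar, is 105 caesium gluconate, 30 caesium chloride, 10 HEPES, 8 sodium chloride, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP, 7 disodium phosphocreatine and 0.1 spermine. Bring it to pH 7.4, with osmolarity a little lower than your bath.

Clamp at −70 mV with GABA-A and NMDA antagonists present. Stimulate once every six to ten seconds, aiming for a fifth of the maximal response, and save every sweep from break-in. Divide your average from minutes ten to fifteen by your average from the first half minute. Near one, you are stable. Far above one, suspect washout.

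Now apply 1 µM SNC-80 and measure after ten to twenty minutes, looking for growth of roughly half. Use a pathway with no prior long-term potentiation, which can also mask the effect. Results differ across laboratories, so test the explanation yourself by mixing in spermine-free cells each day.

Then borrow three checks established for tianeptine. Does 200 µM NASPM, which blocks calcium-permeable receptors, undo the increase? Does 0.5 mM GDP-βS in the pipette prevent it, implicating postsynaptic G proteins? Do spontaneous currents gain size but not frequency? Finish with a δ antagonist or knockout.

If your committee asks about µ agonists, tell them that direct enhancement remains disputed. Some show only disinhibition with native polyamines present, so you would add field recordings with and without GABA-A blockade.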